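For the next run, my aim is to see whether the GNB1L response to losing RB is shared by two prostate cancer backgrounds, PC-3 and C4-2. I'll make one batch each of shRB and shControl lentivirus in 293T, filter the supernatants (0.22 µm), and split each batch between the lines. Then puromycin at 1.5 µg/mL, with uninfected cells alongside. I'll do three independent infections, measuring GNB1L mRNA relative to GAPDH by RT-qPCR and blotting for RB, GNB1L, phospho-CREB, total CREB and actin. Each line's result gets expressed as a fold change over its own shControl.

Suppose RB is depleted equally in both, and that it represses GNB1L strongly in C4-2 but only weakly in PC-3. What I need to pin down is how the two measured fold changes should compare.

If RB represses GNB1L, depleting it should raise the transcript, and the size of that rise reflects how much repression was lifted. Dividing by each line's own shControl cancels differences in baseline expression, while differences in infectability matter little once selection is complete and RB depletion is equal. The question is whether anything else could distort the ratios enough to change their order.

One possibility is that the hairpin silences unintended transcripts that influence GNB1L or CREB phosphorylation. Neither shControl nor repeated infections would reveal this. To erase the expected contrast, however, the off-target effect would have to rival strong derepression and act unevenly, either boosting GNB1L in PC-3 or suppressing it in C4-2. The same hairpin goes into both lines, and an equal multiplicative effect would leave their order intact. Such a large, selective effect is unlikely, although a second hairpin would help in attributing a small PC-3 response, or a phospho-CREB change, specifically to RB.

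Another possibility is that RB loss shifts GAPDH through changes in growth or metabolism. A shift of roughly 20 to 30% could blur a weak response, but hiding a severalfold contrast would require a severalfold difference in how GAPDH responds between the lines. That is improbable, and it would show in the raw Ct values at equal RNA input.

The measured fold change should therefore be clearly larger in C4-2, with PC-3 only modestly above 1. Purely as an illustration, fourfold in C4-2 and 1.3-fold in PC-3 would correspond to ΔΔCt values of about −2 and −0.4. GNB1L protein should follow the same order, though perhaps less sharply. Comparing the log fold changes directly between lines should show a response that is shared in direction but differs in strength, with the PC-3 rise possibly too small to resolve in three infections.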